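A fly geneticist would naturally assume that a full 37 °C heat shock is the best way to trigger a gene that starts DNA replication. Yet salivary gland nuclei start sooner, and closer together, after 35 °C, probably because stronger heat blocks transcription and cells recover unevenly. Whatever drives a process can also disrupt it, so output may peak at a moderate setting.

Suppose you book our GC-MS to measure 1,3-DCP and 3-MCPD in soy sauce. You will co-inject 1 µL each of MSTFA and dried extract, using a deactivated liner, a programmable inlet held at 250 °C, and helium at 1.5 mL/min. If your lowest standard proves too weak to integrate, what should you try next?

Your inlet, like the heat shock, has been set high by habit, and heat has two effects in it. It speeds silylation, but probably also sweeps MSTFA, which boils near 130 °C, out of the liner before the reaction finishes. Turning it up could cost more signal and persuade you that the assay is beyond the instrument. Unlike the flies, this system calls for a change of far more than two degrees.

We suggest trying 100 °C, with 60 seconds splitless, to retain the reagent. Experience varies between laboratories, so compare 70, 100, 130 and 250 °C with four injections each, judging absolute areas and scatter. Even at the optimum, expect under half the response of a standard fully derivatized in a vial. If you need more, start the inlet at 60 °C and ramp to 250 °C at 2 °C/s, with 120 seconds splitless. That can give about half for 3-MCPD and over four-fifths for 1,3-DCP.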